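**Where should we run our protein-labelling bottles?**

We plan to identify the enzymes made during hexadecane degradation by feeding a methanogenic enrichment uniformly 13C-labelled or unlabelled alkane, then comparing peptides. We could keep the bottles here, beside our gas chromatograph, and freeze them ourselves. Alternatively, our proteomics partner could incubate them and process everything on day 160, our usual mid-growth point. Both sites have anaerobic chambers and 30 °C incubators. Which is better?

**Best answer**

Oxygen exposure is the obvious worry, but with chambers at both sites it needn't decide this.

Look instead at the single inspection date, inherited from bottles fed something slightly different. Whatever is merely behind on that date will be scored as inactive. People using morpholinos to alter RNA splicing meet this when they move from flat cultures to lab-grown retina: the effect takes weeks instead of days, and an early sample condemns a good reagent.

Your day 160 comes from ordinary hexadecane. If the labelled bottles trail, your partner will compare a growing community with one that has barely started. You could miss labelled enzymes and wrongly conclude that their owners take no carbon from the alkane.

That is a real risk, because methanogenic cultures can run one to two months later on uniformly 13C-labelled hexadecane. The usual isotope effect of a few percent gives no warning of this, and the cause is unknown.

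So keep the bottles at home, and reserve incubator space for up to 320 days. Track methane, subtract that from substrate-free controls, and divide by 12.25 moles per mole of hexadecane supplied. Freeze each treatment when it reaches the same mid-growth conversion, then send the samples together.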